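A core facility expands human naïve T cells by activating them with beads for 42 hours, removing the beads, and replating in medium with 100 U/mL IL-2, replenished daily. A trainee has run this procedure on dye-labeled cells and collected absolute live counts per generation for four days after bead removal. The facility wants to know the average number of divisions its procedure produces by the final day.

**What would a hasty rerun with IL-2 blockers get wrong?** It would understate expansion by suppressing the IL-2-driven division that the facility wants counted.

**When are blockers plus a little IL-2 needed, and does that apply here?** They are needed when measuring division programmed by the initial stimulus, because blockade alone kills the cells required for late estimates. These cultures receive IL-2 daily and are never deprived.

**How should the trainee proceed?** Use the existing final-day counts. For N_i cells in generation i, calculate C_i = N_i/2^i and report Σ(i × C_i)/ΣC_i.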